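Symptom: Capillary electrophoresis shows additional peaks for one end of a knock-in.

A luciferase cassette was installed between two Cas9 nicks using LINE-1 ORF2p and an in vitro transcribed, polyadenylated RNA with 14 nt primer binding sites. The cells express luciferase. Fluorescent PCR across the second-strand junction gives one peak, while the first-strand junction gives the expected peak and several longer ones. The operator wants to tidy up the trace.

The longer products occur only where first-strand synthesis begins. ORF2p binds poly(A) preferentially and accepts mispaired primers, so these are probably real alleles primed on the tail, which PCR optimization cannot fix. Short sites can leave about half of these junctions faulty.

Sequence the entire PCR product and check for template sequence lying between the first-strand site and the tail. If it dominates the errors, extend both sites to about 30 nt, aiming for around 80% clean. Avoid 50 nt, which can reduce insertion. These lengths are lightly tested, so recheck yield and both junctions.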